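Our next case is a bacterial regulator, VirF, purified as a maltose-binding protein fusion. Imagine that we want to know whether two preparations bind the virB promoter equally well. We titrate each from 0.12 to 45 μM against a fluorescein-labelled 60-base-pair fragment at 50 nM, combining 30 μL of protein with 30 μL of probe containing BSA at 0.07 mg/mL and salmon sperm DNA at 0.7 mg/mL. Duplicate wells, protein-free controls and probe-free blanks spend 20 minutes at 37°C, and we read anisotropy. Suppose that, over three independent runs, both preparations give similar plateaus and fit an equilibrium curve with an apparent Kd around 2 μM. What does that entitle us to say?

Consider a VirF fusion molecule just after mixing. It warms over the first few minutes and encounters mostly salmon sperm DNA, now at 0.35 mg/mL, or roughly 0.5 mM base pairs. It binds briefly, lets go and samples again, occasionally finding a labelled promoter and slowing its tumbling.

The first question is whether this exchange settles within 20 minutes. The approach to equilibrium is at least as fast as dissociation. With a Kd near 2 μM and a deliberately slow association rate of 10⁴ per molar per second, dissociation would occur at roughly 0.02 per second, a half-time of about 35 seconds. Incomplete equilibration would require half-times of several minutes or more, implying exceptionally slow association or a slow rearrangement. Nothing here suggests either, so the molecule has probably bound and left many times before the reading.

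The competitor matters more to the meaning of the number. By occupying some protein, it can make the apparent Kd substantially weaker than the intrinsic value. Both preparations face the same competitor, however, so the comparison remains fair. The probe, at 25 nM after mixing, is far too dilute to deplete the protein.

Finally, the molecule might lose activity while waiting at 37°C. To conceal a real difference, that loss would have to offset it reproducibly across three runs. The short incubation and matching, saturating curves make this unlikely.

The result supports saying that the two preparations bind the virB promoter fragment equally well within the precision of the assay, each with an apparent Kd of about 2 μM. That value should be reported with the buffer, temperature and competitor concentration, since it describes binding under those conditions.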